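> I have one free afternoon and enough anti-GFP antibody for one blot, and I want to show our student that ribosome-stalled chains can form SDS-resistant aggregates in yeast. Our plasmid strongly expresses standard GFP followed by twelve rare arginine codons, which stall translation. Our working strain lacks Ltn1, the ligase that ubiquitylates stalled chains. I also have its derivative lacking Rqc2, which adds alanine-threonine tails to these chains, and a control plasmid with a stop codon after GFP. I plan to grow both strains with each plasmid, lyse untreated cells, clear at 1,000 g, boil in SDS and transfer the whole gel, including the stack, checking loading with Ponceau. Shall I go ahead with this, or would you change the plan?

Let's see what has to be true for the student to see anything. The plan assumes that this reporter makes enough insoluble material in untreated cells, and you haven't measured that. Suppose it doesn't. GFP folds well and is very soluble, so it might keep a short alanine-threonine tail in solution, leaving you with only a little smear just above the monomer.

But does that fit your setup? Expression is strong, every stall offers a chance to add a tail, and without Ltn1 the main disposal route is gone. A folded domain also needn't stop an exposed tail from sticking to other tails. Going by limited experimental evidence, rather than by deduction, tailed GFP reporters do aggregate in cells lacking Ltn1 without added stress. So I see no reason for heat shock or a proteasome inhibitor, which would only give the student another explanation for any aggregates.

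Could you make the aggregates and then lose them? A hard spin would worry me, but 1,000 g mainly removes unbroken cells and debris. It might take some large inclusions, though smaller assemblies should remain. Boiling dissolves some yeast aggregates, so that is a more serious possibility, but my understanding is that these leave a resistant fraction, and that fraction is what you want to show. Very large species may transfer inefficiently, yet you are keeping the stack and only need a visible difference.

What about a misleading positive? If overexpressed GFP simply sticks in the wells, the stop-codon lanes will show it. If stalling alone is enough, the signal will persist without Rqc2. Ubiquitin ladders are a poor explanation for a strong signal in the stack with Ltn1 absent, and Ponceau covers gross loading differences without using antibody.

I therefore expect slow-migrating GFP, reaching into the stack, mainly in the stalling reporter lane of the strain that retains Rqc2. The double mutant should give a tighter monomer band, and both controls ordinary GFP. I'm fairly confident of that pattern, if less so of its intensity. Go ahead as planned.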